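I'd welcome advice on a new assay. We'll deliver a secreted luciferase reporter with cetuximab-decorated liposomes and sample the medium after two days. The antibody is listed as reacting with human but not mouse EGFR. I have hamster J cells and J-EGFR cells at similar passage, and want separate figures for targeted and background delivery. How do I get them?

Be careful about treating an unmodified line as a blank for something nobody has tested in it. A stock's peculiarities easily pass for findings. The yeast X-33 is sold as wild type, yet a weak histidine-making enzyme leads people to underestimate how fast its species grows.

In your case, the parent probably offers cetuximab a hamster EGFR to bind, whatever happens in mice. J cells stain with an antibody to the human receptor and can show blockable delivery, so they may make your background figure too high.

Get both figures from J-EGFR itself. Preincubate half the wells for an hour with free cetuximab, initially 80 µg/mL, titrate to full effect, and maintain it for both days. After vehicle correction, the signal lost is targeted delivery and the remainder is background. Put J cells through the same competition before labelling their output nonspecific.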